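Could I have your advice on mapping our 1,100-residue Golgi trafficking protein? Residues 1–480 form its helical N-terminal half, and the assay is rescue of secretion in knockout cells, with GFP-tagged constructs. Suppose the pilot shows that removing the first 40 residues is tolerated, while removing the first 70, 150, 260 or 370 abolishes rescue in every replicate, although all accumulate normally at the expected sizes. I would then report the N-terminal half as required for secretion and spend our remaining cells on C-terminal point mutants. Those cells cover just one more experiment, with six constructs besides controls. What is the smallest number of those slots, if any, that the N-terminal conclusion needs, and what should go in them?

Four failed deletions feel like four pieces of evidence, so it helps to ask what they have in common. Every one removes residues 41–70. What if the damage comes from their other shared feature, an incomplete helical half left on the protein? Cutting into a folded region can expose surfaces that are normally buried, and the leftover piece may mislocalize or inhibit an otherwise capable remainder. Normal size and abundance would not reveal that. Your shortest inactive protein still has 110 residues of this half, so you have never seen how the C-terminal part behaves without it.

On that explanation, deleting more could restore secretion, whereas a true requirement predicts continued failure. The pilot gives no odds between them. One construct lacking the entire half puts your claim directly at risk, which makes it worth a point mutant.

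Use one slot for Δ1–480, tagged like the others, and five for C-terminal mutants, and hold the claim until you have the result. Score rescue against both knockout and full-length controls, as recovery may be partial, and confirm accumulation. If it rescues, the half is not essential in these cells. If it is abundant but inactive, report that the half appears to be required.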